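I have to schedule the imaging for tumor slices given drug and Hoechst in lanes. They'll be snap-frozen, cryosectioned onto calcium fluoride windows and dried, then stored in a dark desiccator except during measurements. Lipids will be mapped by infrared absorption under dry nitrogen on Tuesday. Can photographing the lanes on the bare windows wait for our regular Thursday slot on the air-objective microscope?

Fading is the obvious objection, but the sections will spend the wait in darkness.

What gives me pause is reading a delivery marker after another procedure, since a marker that wanders exaggerates the territory reached. A cerebellar tracer can produce false connections that way, probably by seeping along a fiber tract to other neurons. Hoechst can spread across all the nuclei of a cryosection and erase the lanes.

But it needs liquid to do that, and I can find none in this sequence. Storage is over desiccant, the infrared map is made in dry gas, and the photograph involves no mountant. The dye will have nothing to travel through between Tuesday and Thursday.

I'll keep our regular slot, take the infrared map first, and overlay the two images by tissue outline to compare lipids across the lanes.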